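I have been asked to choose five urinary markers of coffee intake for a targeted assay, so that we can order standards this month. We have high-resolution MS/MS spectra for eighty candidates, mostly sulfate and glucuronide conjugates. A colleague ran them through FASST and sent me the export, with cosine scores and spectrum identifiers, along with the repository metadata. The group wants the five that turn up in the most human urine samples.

These conjugates often put most of their signal into a few fragments common to the whole class. FASST compares simplified spectra, so an unrelated conjugate could score well once its distinguishing peaks are dropped. Counts could be inflated as much as tenfold, and we might buy standards for whichever candidates fragment least distinctively. Looking at a few mirror plots would not repair that ranking. I need a new score for every hit.

First I will pull each original spectrum by its universal spectrum identifier, setting aside any I cannot get. Using unfiltered peak lists with the same intensity scaling, I will pair peaks one-to-one within 0.02 Da and compute Σ(aᵢbᵢ)/√(Σa² × Σb²), where a and b are query and hit intensities. Only pairs enter the numerator, but every peak enters the denominator. That matters most, because it makes unexplained peaks lower the score.

I will start by requiring a cosine above 0.7 and three matched ions, tune those limits on borderline mirror plots, and review two-ion spectra by hand. Each candidate gets its own survival fraction, since uneven losses could reorder the list and no single correction would capture that.

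Next I will search our eighty spectra against established libraries at the same thresholds, ignoring putative entries. I will label matches as the same compound, an equivalent ion, an isomer or a different structure, and report the share of retained hits whose query matches either of the last two. This covers only known structures, so it is a floor on ambiguity and not a false discovery rate.

Only then will I attach the metadata and rank by distinct urine samples, comparing the old and new rankings and checking whether they follow instrument type. Noisy spectra may cost us some real detections. The five winners stay putative until we run the standards alongside urine under identical conditions, looking for retention times within 0.1 minutes.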